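A cutoff designed for ordinary cases can silently delete real ones that fall short. Today's reading gave me an example. SKA2 compares bacteria using short DNA sequences, treating any read fewer than five times as mistakes. At low sequencing depth, plenty of authentic sequences are that rare, so differences disappear and distinct isolates seem nearly identical.

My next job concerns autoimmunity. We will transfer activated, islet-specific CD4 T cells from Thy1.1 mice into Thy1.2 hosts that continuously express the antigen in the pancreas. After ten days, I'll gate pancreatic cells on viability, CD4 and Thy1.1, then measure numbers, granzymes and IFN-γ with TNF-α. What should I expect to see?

I too have a pass mark that true cases might miss, which would make the population look smaller and less varied. My version of the five-read minimum is CD4 staining.

In mouse melanoma, where antigen also persists, many activated donors are CD4-negative within a week. They have more granzyme and killing activity but co-produce cytokines less often. I don't know that this extends to pancreas. If it does, my counts and granzyme values will be too low and my polyfunctional percentage too high.

Lowering the threshold helps SKA2, but it won't rescue cells with no stain. I'll define donors by Thy1.1 first, using hosts given no cells for the boundary, and subdivide by CD4 afterwards. Unstimulated samples should reveal any negative population. If one appears, I'll verify TCRβ, exclude other lineages, and report both subsets with the total.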